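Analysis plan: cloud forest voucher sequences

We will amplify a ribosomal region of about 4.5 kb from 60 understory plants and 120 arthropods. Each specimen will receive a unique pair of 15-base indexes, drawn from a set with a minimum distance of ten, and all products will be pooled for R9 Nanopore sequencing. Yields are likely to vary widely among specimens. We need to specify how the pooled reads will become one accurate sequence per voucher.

Read assignment. We will require both indexes and allow two edits in each. This retains only about a third of the reads available at four edits, but four mixes taxa within samples despite well-separated indexes. Consensus calling does not make up for it. In plants such as Peperomia in a broad pool, mean error rises from around 0.2% to 2%, probably because reads from other specimens corrupt the consensus.

Filtering and depth. Reads must exceed quality 13 and 3 kb. We will load for at least 100 filtered reads per specimen and report no consensus based on fewer than 30.

Threshold check. Because the penalty may differ with the pool and software, we will demultiplex the first run at two, three and four edits. At each setting, we will record the share of reads assigned to unused index pairs or the wrong taxon. For a few vouchers, including plants, we will obtain independent Sanger references and score consensuses built from equal numbers of reads, so that depth cannot mask the effect of the setting. Three edits, which typically adds about 70% more reads in well-covered specimens, will be adopted only if neither misassignment nor error rises. Foreign taxa that remain common at two edits will be examined as possible co-amplified fungi, mites or food plants.

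Depth check. With the threshold fixed, we will draw repeated random subsets of 30, 50, 100, 200 and 400 reads from a few well-covered reference vouchers and score each consensus. Accuracy can level off anywhere from about 50 reads to several hundred or more. If error is still falling at our planned depth, we will raise the target.

Shortfalls. Low counts will not be grounds for changing the index tolerance. Specimens with too few reads will be repooled and sequenced again.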